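A brightly coloured distractor keeps appearing at one spot on a screen, and viewers learn to ignore it. Psychologists score that learning by the time saved. But easily distracted people have more time to save, so they look like better learners. A score can reward something other than what it is named for.

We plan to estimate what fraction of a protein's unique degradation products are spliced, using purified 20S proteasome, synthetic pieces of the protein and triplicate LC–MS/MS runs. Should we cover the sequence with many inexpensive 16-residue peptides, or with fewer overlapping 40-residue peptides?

Here we choose an incidental property of the sample ourselves, and if it raises the score, we will credit biology with our own choice. Our version of distractibility is richness in ends. Around half of end-retaining products are spliced, but only about 13% of internal ones, probably because fragments freed by a single cut are abundant partners. Although long peptides allow more pairings, short ones tend to give the higher share, and would overstate splicing in the protein.

Order the 40-residue peptides. Unlike distraction, this contribution can be sorted out product by product: tally those containing either original end separately, and base your estimate on the rest. Search the undigested material for faulty chains too, since their cleavage products can look spliced yet be absent from enzyme-free controls. Discard products sharing their junctions, and verify important ones using an independent synthesis.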